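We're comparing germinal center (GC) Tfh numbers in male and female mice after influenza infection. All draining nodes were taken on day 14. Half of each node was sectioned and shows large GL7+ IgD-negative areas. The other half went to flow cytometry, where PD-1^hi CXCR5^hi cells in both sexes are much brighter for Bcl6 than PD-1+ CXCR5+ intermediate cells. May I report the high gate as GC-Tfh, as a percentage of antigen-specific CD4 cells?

Your sections show established GCs in every node you analyzed. The high gate can mislead before GCs form, around days 6–7, when its occupants have only intermediate Bcl6. You sampled near the GC peak, and your cells clearly exceed that level, so go ahead with the usual label. Apply identical boundaries to both sexes, calculate the percentage for each mouse, and compare groups with mice as replicates. Bcl6 patterns vary between labs and deserve a local check, which you can document by showing your intensity plots beside the sections.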